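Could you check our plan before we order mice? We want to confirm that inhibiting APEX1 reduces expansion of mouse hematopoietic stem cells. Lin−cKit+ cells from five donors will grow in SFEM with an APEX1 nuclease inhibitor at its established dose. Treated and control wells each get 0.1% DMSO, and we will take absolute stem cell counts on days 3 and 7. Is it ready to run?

Most people would ask about solvent toxicity, but your controls receive the same DMSO.

You are also disabling one activity and measuring only yield, which misleads when something else can finish the job. Bacteria engineered to insert phosphoserine, for instance, can make plenty of protein by inserting ordinary amino acids instead. With APEX1 redox inhibitors, albumin-containing SFEM hides an expansion defect that appears in polyvinyl alcohol medium, probably because inflammatory cytokines replace the lost basal interferon signaling.

That kind of concealment requires the culture to make up for the blocked function. Yours is the nuclease, a DNA repair activity, and inhibiting it impairs expansion in both media. Go ahead in SFEM at your planned dose. Divide each donor's treated count by its vehicle count, and expect ratios below one by day 7, though day 3 may show little change.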